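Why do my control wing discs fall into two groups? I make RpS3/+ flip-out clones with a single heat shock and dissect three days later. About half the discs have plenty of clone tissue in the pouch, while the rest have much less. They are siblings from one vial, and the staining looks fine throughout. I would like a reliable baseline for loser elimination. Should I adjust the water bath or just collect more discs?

Your low group is probably male. Minute clones take up much less of the pouch in males than in females, sometimes with hardly any overlap, so collecting more unsexed discs will only fill in both clusters.

Sort larvae from one vial before dissecting. Males have large, clear, oval gonads in the posterior fat body. Calculate loser area divided by pouch area for each sex. The finding comes from one laboratory, so this check is worth doing. From then on, compare within one sex and include matching controls in every heat shock.

If you suspect induction, try neutral clones and an autosomal hs-FLP. Expect the gap to be absent with the former and to persist with the latter, which argues against X-linked FLP dosage.

For elimination itself, take stacks that reach the basal surface. Score the apoptotic fraction of losers within two cell diameters of winners, and score clone centres separately. Border death shows no detectable sex difference, so report lower male coverage without calling it stronger competition. The mechanism is unknown and could involve growth.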